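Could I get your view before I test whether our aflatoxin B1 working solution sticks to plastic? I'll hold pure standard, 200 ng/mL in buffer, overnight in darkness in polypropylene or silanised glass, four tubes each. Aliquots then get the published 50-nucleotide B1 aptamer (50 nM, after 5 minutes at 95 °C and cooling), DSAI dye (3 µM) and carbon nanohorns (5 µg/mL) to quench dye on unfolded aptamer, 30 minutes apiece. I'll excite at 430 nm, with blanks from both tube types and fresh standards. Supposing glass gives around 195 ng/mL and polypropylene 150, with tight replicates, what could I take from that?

Overnight, the toxin can stay dissolved, stick to the wall or degrade. Darkness prevents photolysis, and any breakdown caused by the buffer should occur in both tube types. Recovering 195 ng/mL from glass against fresh standards shows that degradation and transfer losses are small. Once you remove an aliquot, wall-bound toxin stays behind and all subsequent steps are shared.

The aptamer might recognise related aflatoxins such as B2 or M1, but you are using one pure standard, so there is no source for them, let alone a 45 ng/mL difference. Plastic leachates could affect the dye or nanohorns, but your polypropylene blanks should reveal that. A leachate that cut the response by nearly a quarter while leaving the blank untouched is unlikely.

With comparable blanks, you can conclude that polypropylene loses about 45 ng/mL, or 23% relative to silanised glass, most likely by adsorption, which is reasonable for a moderately hydrophobic compound in aqueous buffer. Keep the working solution in silanised glass or prepare it fresh. The exact percentage applies to this buffer, concentration, fill volume and holding time.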